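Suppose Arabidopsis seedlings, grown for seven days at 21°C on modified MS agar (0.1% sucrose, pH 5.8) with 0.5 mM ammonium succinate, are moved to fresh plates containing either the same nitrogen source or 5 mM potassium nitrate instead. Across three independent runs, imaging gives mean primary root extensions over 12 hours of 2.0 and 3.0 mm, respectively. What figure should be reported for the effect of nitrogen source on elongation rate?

I'll start with the rates: 2.0 mm in 12 hours is about 0.17 mm per hour, and 3.0 mm is 0.25 mm per hour. Both are plausible for week-old roots on little sucrose.

Could transfer stress have made the difference? Both groups were lifted onto fresh plates, so handling and renewed nutrients are shared. Only the nitrate group meets a new composition, but the osmotic step is roughly 8 or 9 milliosmoles per litre, or about 0.02 MPa. That is small beside root cell turgor of several tenths of a megapascal. To explain the result, it would have to speed growth by half, whereas a shock would more likely slow it. I don't find that a credible explanation.

I also wonder how much to attribute to nitrogen form, since the recipes differ in total nitrogen and in the accompanying potassium or succinate. Fresh ammonium plates supply up to about 1 mM nitrogen, which these tiny seedlings are unlikely to exhaust in 12 hours, and an MS base normally supplies some potassium already. These differences call for naming the salts and concentrations, but they don't undermine the measured comparison. Local pH changes caused by uptake are part of how the nitrogen sources act.

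I would report that primary roots elongated 50% faster after transfer to 5 mM potassium nitrate than after transfer to fresh 0.5 mM ammonium succinate. That is 0.25 versus 0.17 mm per hour, a difference of about 0.083 mm per hour, averaged over the first 12 hours.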